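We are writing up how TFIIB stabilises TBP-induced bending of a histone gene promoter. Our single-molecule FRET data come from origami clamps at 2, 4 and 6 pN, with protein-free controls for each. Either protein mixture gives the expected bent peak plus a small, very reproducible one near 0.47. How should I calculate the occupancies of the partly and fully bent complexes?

Your controls never include protein without origami, and their combination can itself produce that small peak. Before calling it partly bent, repeat both mixtures on the free labelled promoter and on cut-spring clamps, keeping conditions identical. Should it disappear on free DNA yet persist on origami whatever the force, promoter or protein, model it as background. Give its Gaussian one fixed area, estimated from your best-separated normalised histograms, and report only A_bent/(A_bent + A_unbent). Should it survive without origami, or respond systematically to force or TFIIB, keep its area adjustable and investigate its origin.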